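When a relative measurement changes, which half of it moved? In yeast, we can measure DNA binding by attaching a nuclease to a protein and dividing its cuts by those of free nuclease. A mutation that boosts the free nuclease makes the protein seem to have left.

Or put knockout and normal B cells into one mouse. The knockouts may look much faster at dividing largely because the normal cells have slowed. Each time, we credit the subject with the behaviour of its comparator.

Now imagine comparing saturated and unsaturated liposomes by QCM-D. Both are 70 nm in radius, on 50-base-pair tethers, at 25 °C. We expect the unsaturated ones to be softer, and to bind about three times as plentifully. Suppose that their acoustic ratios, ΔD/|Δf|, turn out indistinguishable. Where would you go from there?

Look at the comparator, because it differs greatly between samples, and we have assumed that the numerator follows. With tethered particles it lags: triple the coverage and |Δf| triples, but ΔD rises only about two and a half times. Like the surplus nuclease, that depresses the ratio, here by 15%, enough to bury a real difference.

We needn't find a new reference, though, just the right power of this one. Don't extrapolate, as you would for directly adsorbed particles, because there's no plateau to find. Plot log ΔD against log |Δf|, make sure that both slopes are near 0.85, and compare the prefactors in ΔD = a|Δf|^0.85.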